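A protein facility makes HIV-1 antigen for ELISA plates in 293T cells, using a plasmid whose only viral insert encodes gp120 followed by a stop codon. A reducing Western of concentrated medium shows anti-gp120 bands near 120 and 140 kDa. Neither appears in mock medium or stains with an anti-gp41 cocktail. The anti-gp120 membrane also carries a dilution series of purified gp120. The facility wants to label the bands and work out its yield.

Bands on an anti-gp120 blot arise from any polypeptide bearing the antibody's epitope, and their positions reflect both chain length and attached sugar. The gp120 backbone contributes roughly 60 kDa, with variable glycans supplying the rest. A doublet can therefore represent two different chains or one chain glycosylated in different ways.

When cells express full-length Env, both explanations are available. They make gp160 first, and any that escapes cleavage can run near 140 kDa. An anti-gp41 cocktail may miss it despite staining free gp41 strongly. In that setting, the upper band is treated as probable precursor and tested with an antibody to the membrane-proximal external region, supported by PNGase F and lectins.

Here, however, the insert encodes gp120 alone. The cells have no gp41 sequence to translate and cannot make gp160. The cocktail blot is blank because its target is absent, and the clean mock lane ties both bands to the insert. The ordinary reading, two gp120 glycoforms, is right, and precursor tests are unnecessary.

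The yield calculation follows from that assignment.

1. Choose an unsaturated exposure, so that signal tracks the amount loaded.
2. Subtract local background from the lower band, the upper band and each standard.
3. Add the two sample intensities, because both represent product: S = lower + upper.
4. Fit the standards over their linear range to S = a × m + b, where m is the mass loaded, a is the slope and b is the intercept.
5. Check that the sample falls within that range, then calculate m = (S − b)/a.
6. Divide m by the volume of concentrate loaded and by the concentration factor to obtain the concentration in the original medium. Multiply by the harvest volume for total yield.

Report the result as total gp120. It is approximate, since glycoforms and standards may differ in transfer and antibody binding.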